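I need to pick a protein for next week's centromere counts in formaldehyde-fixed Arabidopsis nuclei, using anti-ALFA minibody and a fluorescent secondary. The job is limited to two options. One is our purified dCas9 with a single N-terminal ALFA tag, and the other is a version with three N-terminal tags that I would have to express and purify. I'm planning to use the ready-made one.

The usual approach is to take whichever tagged protein is ready, and its flaw is that it can leave a lot of signal unused. That happens when longer arrays are available. With minibody and secondary antibody at these centromeres, signal relative to tracrRNA grows almost proportionally from three tags up to twelve, and six at each end gives around five times the signal of one.

My choice, though, is between one tag and three. That step lies below the range where the scaling applies, and it brings no measurable gain. Purifying the three-tag version would cost me days with no expected improvement in the images, so the convenient choice is also the sensible one.

I'll run the stock on a gel to confirm that it is intact and include a no-guide slide to show the background. Detection will be the normal minibody at 1:500 followed by anti-rabbit Alexa 488 at 1:100, an hour each at 37°C. I'm going ahead with the single-tag protein.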